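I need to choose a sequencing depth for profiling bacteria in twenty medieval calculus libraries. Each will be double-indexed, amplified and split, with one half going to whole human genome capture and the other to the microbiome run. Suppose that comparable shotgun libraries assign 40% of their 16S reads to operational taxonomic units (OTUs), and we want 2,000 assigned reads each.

I would be borrowing a success rate for a project that includes an extra processing step. Such a rate can fail when the step changes what reaches the final filter. Human capture does this to calculus, for unknown reasons: the 16S proportion holds, but the share assigned to OTUs can halve, although phylum profiles stay similar.

That requires the sequenced molecules to have been through capture, however, and mine are split off beforehand. They are ordinary shotgun libraries, so the shotgun rate applies. Dividing 2,000 by 0.4 gives 5,000 16S reads per library. I'll divide that by the shotgun 16S proportion and order the resulting depth, with our usual margin.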